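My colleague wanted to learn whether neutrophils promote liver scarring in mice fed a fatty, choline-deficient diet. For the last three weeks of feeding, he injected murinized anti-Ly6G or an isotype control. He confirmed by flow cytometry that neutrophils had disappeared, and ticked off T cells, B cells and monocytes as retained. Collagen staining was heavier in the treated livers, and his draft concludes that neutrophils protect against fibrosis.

**Review:** The conclusion is premature, because "retained" would also describe a population that had grown. Murinized anti-Ly6G can cause monocytosis, and monocyte-derived cells can promote fibrosis. The evidence for such a rise is thin and comes largely from skin inflammation, so he needs to check his own animals.

He should count neutrophils and monocytes per microliter of blood at baseline, a day after each dose and before redosing, and per liver at termination. The gates must avoid Ly6G, which the injected antibody occupies. Frequencies will not do, as losing neutrophils enlarges every other share. He should express counts as ratios to the diet-fed isotype group, with confidence intervals.

Sustained depletion with convincingly stable monocytes would support his reading. If monocytes are elevated, he should repeat using rat 1A8 and its matched control, verifying that monocytes stay level and liver neutrophils really fall. Rat antibody may fail over three weeks, in which case genetic neutropenia needs the same validation. Heavier scarring under both approaches would support protection. Heavier scarring only with the original antibody leaves deeper depletion and monocytosis as competing explanations.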